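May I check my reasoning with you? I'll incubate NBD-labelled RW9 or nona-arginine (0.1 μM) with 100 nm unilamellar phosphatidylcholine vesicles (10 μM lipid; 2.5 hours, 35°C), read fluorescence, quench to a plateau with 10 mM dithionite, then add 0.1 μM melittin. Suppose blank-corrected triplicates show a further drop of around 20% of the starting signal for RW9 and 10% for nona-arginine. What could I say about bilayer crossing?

You could say that both peptides cross these bilayers, with about 20% of RW9's starting fluorescence and 10% of nona-arginine's coming from inside the vesicles.

Dithionite enters intact vesicles only slowly, so by the plateau it has destroyed the accessible NBD. Melittin then lets it in, and the second drop reveals label that the membrane was shielding.

Could that label instead be hiding in peptide aggregates that melittin disperses? They would have to form at just 0.1 μM, from short, very soluble peptides whose positive charges repel one another. Then they would have to exclude a small reductant in 100,000-fold excess, yet fall apart on meeting a trace of another cationic peptide. I can't see that happening here, whereas one melittin per hundred lipids is a reasonable dose for permeabilising phosphatidylcholine.

So I'd read the drops as translocation over those 2.5 hours. I'd quote them as shares of fluorescence, since NBD is brighter in lipid than in water, with RW9's internal share about twice that of nona-arginine.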